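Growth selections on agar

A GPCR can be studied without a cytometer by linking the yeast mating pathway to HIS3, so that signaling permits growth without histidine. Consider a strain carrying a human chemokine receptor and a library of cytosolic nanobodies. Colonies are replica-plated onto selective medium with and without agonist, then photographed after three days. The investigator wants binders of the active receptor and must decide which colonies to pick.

Picking colonies that fail to grow assumes that occupying the G protein pocket must reduce output. Over days, however, a coexpressed binder may also chaperone a poorly trafficked receptor to the surface. Below saturation, the fold change in reporter output is roughly the fold change in surface receptor multiplied by the fraction of signaling each receptor retains. Some pairs therefore enhance agonist responses severalfold without raising the baseline, while others inhibit.

Calibrate first. Spot known binders and an irrelevant nanobody, all in the library vector, across an agonist series, adding enough 3-aminotriazole to make increased growth visible. Compare background-subtracted growth with the control at zero and maximal agonist separately. Pick strong growers if the benchmarks enhance and weak growers if they inhibit. Without benchmarks, keep both groups apart. Reject enhancers that outgrow the control without agonist.

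Retransform candidates, then test an unrelated receptor and look for an agonist-affinity shift. Chaperoning is inferred from limited, correlative evidence, so measure surface receptor before attributing better growth to it.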